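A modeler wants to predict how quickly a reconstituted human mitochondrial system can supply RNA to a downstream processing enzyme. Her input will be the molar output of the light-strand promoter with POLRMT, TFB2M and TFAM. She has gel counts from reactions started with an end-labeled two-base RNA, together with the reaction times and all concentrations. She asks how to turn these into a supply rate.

Converting these counts directly would probably understate supply. Each primed RNA carries one label, so during linear accumulation:

Rate = total primer concentration × (run-off counts ÷ lane counts) ÷ time.

This reflects promoter output only if priming is productive. Because the transcript starts with three identical bases, the dinucleotide slips or adds +4 prematurely, forming a dead end. The seemingly anchored +2 to +4 trimer is that same product and primes poorly. Therefore, remeasure with the 5′-phosphate-labeled +1 to +3 trimer, which extends efficiently despite being a homopolymer. The shortfall's size is unknown, so compare side by side.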